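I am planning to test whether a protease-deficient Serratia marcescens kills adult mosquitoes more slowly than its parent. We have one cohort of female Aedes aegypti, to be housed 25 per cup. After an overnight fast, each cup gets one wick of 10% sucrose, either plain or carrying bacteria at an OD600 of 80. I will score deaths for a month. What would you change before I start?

Add a second wick holding sterile water, including in control cups, and keep it there throughout. Place it where liquid cannot pass between wicks, and replace it daily. Otherwise, exposed mosquitoes face both infection and a lack of clean water, while controls drink freely from their sucrose. The penalty can differ by strain, costing a few days with the parent and over a week with a weakened mutant, which hides much of the attenuation.

Evidence for those sizes is narrow, so also assign part of your cohort to single-wick cups for all three treatments. If numbers allow only one arrangement, choose water. Renew all sugar on one schedule, and give exposed groups no clean sugar.

Water might lower bacterial intake. At 24 to 48 hours, plate about six guts per group from spare cups on selective agar, looking for at least four positives in exposed groups and none in controls. Count again later for clearance.

Report the arrangements separately, subtract each treatment's median without water from its median with water, and test the strain-by-water interaction in a survival model accounting for cup.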